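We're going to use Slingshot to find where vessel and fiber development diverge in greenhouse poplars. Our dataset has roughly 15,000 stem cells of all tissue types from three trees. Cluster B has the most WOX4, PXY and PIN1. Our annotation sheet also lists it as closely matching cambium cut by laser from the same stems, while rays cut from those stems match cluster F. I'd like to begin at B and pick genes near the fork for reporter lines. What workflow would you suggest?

Begin at B. The time to question such a root is when marker expression is all that identifies it, because an apparently early cluster in poplar wood may consist of ray cells and send that lineage the wrong way. Experience with this is uneven across labs, so people in that position should test their cluster. In your stems, dissected cambium already corresponds to B and dissected rays to F, which is the independent evidence that a root needs.

1. Keep the cambial and xylem clusters, and run Slingshot on their principal components with B as the starting cluster.
2. Select the lineages ending in vessels and in fibers, and extract their pseudotimes and cell weights.
3. Pass these and the raw counts to tradeSeq to fit an expression curve for each gene on each lineage.
4. Run earlyDETest between the knots that flank the fork.
5. Rank the significant genes by how early and how strongly their curves separate.

Build your reporters from the best-expressed genes near the top of that ranking.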